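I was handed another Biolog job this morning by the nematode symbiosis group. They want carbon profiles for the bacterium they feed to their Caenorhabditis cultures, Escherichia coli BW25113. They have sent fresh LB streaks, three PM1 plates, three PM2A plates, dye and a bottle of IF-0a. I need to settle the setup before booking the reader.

Does the fluid need changing? It would if this were Photorhabdus, since IF-0a reportedly inhibits that genus and the tested strains could not use inorganic nitrogen. I would then run carbon plates in ammonium-free M9 with a little Casamino Acids.

But these streaks are E. coli K-12, which uses ammonium and performs well under the standard protocol. I have no reason to reformulate anything. I will use their IF-0a at the normal inoculum, run the triplicates, and score wells that consistently rise above the negative control.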